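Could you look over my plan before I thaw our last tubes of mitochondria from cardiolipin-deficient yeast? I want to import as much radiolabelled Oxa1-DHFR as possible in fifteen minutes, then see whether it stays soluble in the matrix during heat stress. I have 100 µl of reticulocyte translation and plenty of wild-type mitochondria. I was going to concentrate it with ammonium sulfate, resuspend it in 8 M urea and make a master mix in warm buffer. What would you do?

I would drop both the urea preparation and the master mix, and pipette neat translation onto the mitochondria. The Oxa1 presequence picks up TOMM34 from the lysate, which helps keep the precursor soluble and deliver it, partly via Tom70. Precipitating and denaturing it probably removes that escort, and can cost more import than unfolding gains. Sitting diluted in warm buffer also lets it aggregate within minutes.

Have 50 µg of mitochondria per tube waiting after ten minutes at 30°C with 2 mM ATP and 2 mM NADH. Add lysate last, mix straight away, and stop with a tenfold dilution in ice-cold sorbitol-HEPES buffer. Use your wild-type stock to find where extra lysate stops increasing the signal. If you must predilute, include purified TOMM34 at 3 mg/ml, as albumin is no substitute.

This rests on few substrates, so spend two mutant samples comparing untreated and urea-treated precursor, each with a matching depolarised control. Go with the one that leaves more mature protein after proteinase K.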